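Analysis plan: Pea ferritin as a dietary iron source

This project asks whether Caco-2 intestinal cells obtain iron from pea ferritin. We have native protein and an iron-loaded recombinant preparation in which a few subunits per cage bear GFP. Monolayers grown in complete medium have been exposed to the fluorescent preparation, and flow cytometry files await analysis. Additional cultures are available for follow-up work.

The primary outcome will be relief of iron starvation. Cytometry will be secondary because label per iron atom, calculated as tags per cage divided by atoms per cage, is around 1:1,000. Useful delivery could go undetected, and GFP could itself impede entry. Absent fluorescence will therefore be classed as inconclusive.

Recipients will be pretreated with a chelator, washed, and checked for normal endocytosis, since rescue requires both a deficit and a working uptake route. In serum-free medium, they will receive native loaded ferritin, iron-free ferritin, heat-denatured loaded ferritin, ferric ammonium citrate, or buffer. Iron-containing doses will be matched, and denaturation will be verified. Transferrin will be supplied only in a separate positive control. Trafficking-impaired cultures will be treated in parallel and should respond poorly.

We will quantify transferrin receptor transcript relative to buffer, initially at 24 hours. Ferritin will be supported as a source if intact loaded cages lower it most and empty cages do nothing. Equal rescue by free iron will leave the route undecided. No outcome will by itself establish endocytosis or absorption in a healthy gut.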